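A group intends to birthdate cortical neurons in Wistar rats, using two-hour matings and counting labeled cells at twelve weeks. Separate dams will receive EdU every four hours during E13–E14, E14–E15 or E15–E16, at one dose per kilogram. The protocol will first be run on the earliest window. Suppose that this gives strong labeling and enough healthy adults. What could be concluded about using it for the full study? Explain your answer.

Model answer. Uncertain embryonic age is the common objection to such designs, but two-hour matings fix conception closely enough for day-long windows.

The weak point is that a repeated maternal treatment is tested at one stage and then extended to others, in offspring that must live well beyond birth. A pregnancy changes from day to day, so an identical series of injections need not be equally well tolerated throughout it.

Here the first window would be vouching for two that it never tested. The group could conclude only that the protocol suits E13–E14. If tolerance falls afterwards, they could commit all their dams and obtain no adults for the later windows. There is a precedent in ICR mice: at 15 mg/kg, four-hourly EdU allows about 60% survival at E10.5–E11.5, but almost none a day later. Its cause is unknown, so it justifies suspicion in rats without identifying a vulnerable day.

Each window's schedule should therefore be settled by perinatal survival before coverage is considered. Follow pilot litters from every window through delivery and nursing, recording stillbirths and abandonment. Where losses are heavy, give fewer injections, farther apart. Four at six-hour intervals is a reasonable trial, since in those mice it gives viable pups and about five times single-pulse labeling. Then compare newborn rats with a single-injection control, which should show how much labeling the tolerated schedule gains.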